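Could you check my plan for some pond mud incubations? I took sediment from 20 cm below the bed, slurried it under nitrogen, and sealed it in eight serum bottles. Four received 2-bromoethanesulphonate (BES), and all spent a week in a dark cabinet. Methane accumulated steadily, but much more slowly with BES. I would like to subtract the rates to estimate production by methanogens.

Your subtraction is appropriate. In oxygenated, illuminated water, BES can stimulate methane production, possibly by photosynthetic bacteria, and so mask its own inhibition of methanogens. Your buried mud was kept anoxic and dark, so that concern does not apply.

Fit total methane against time for each bottle, and divide each slope by the dry sediment mass. Subtract the mean BES rate from the mean control rate, and report the difference with its confidence interval as BES-sensitive methanogenesis. As usual with sediment, check that the dose was sufficient, because incomplete inhibition makes the estimate low.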